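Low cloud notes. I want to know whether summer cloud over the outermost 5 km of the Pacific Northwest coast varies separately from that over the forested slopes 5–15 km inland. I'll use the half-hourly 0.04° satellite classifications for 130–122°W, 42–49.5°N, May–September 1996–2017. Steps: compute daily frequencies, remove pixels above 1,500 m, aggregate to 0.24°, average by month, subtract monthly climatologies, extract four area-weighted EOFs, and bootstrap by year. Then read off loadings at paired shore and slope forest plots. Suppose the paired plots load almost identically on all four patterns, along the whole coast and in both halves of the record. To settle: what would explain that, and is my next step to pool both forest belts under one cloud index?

The likeliest explanation is my own aggregation, so I should not pool the belts on this evidence. At these latitudes a 0.24° cell is roughly 19 km east to west and 27 km north to south. Both belts together span only 15 km, so many pairs will share a cell and have identical loadings by construction. The rest will mostly occupy neighbouring cells that mix the belts with ocean or interior. Agreement along the coast, between halves of the record or across bootstraps cannot help, because all use the same grid.

Four leading regional EOFs would also favour broad patterns over a narrow shoreline signal, and monthly averaging hides daily differences in how far cloud penetrates inland.

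Next I will return to the native pixels, roughly 3 km across east to west, which just resolve the shore strip. I will build separate daily series for each belt, excluding mixed coastal pixels, and examine their anomaly correlations and differences, bootstrapping by year. Pooling is justified only if they still track closely there.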